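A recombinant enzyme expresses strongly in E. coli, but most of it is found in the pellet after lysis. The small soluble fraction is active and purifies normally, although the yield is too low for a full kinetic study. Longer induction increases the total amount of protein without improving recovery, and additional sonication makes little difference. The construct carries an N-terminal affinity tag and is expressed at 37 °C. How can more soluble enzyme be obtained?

Lower the expression temperature first. The enzyme is most likely forming inclusion bodies because it is made faster than it can fold, and the active soluble fraction shows that the construct can fold properly. I would work in this order:

1. Slow down expression. Grow at 37 °C to an OD600 of about 0.6, cool to 18 °C, then induce for 16 to 20 hours, with 0.1 mM IPTG if the promoter is lac or T7 based. Supply any metal or cofactor the enzyme needs.
2. Check the lysis buffer, since folded protein can also precipitate during extraction. Try 50 mM Tris or HEPES, 300 mM NaCl and 10% glycerol, at least one pH unit from the pI, and keep it cold. If a high-salt wash releases activity from the pellet, the buffer is part of the problem.
3. Change the fusion. N-terminal MBP or SUMO often improves solubility much more than a small affinity tag does. Include a cleavage site, and confirm that the enzyme stays soluble and active after cutting.
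4. Help it fold. Coexpress GroEL/GroES, or, if the native enzyme has disulfides, use a SHuffle strain or periplasmic export. For a normally secreted enzyme, try this early and check that its native signal peptide is not causing the trouble.

The quickest comparison is a set of 10 mL cultures at 18, 25 and 30 °C, each with 0.05 and 0.5 mM IPTG, alongside your current condition. Run total and soluble fractions on a gel, but choose by soluble activity per mL of culture, because soluble protein is not always folded.

If the gain is modest, simply scale up, since a milligram or two covers many kinetic studies. Refolding is the last resort: dissolve the washed pellet in 6 M guanidine hydrochloride, dilute into cold buffer to below 0.1 mg/mL, and compare its specific activity with that of your soluble material.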